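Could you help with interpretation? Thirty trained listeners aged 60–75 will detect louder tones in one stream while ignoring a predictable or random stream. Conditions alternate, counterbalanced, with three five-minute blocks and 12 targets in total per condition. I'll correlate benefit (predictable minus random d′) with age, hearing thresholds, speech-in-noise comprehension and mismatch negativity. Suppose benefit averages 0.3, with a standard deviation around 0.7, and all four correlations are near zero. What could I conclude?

Imagine concluding that benefit is unrelated to all four measures, and being wrong despite good training and counterbalancing. The step those precautions can't see is whether the benefit score ranks individuals reliably, and that rests on just 12 targets per condition.

At a hit rate around 70%, binomial sampling gives each z-transformed hit rate a standard error of roughly 0.38. Subtracting two conditions raises that to about 0.54, and false-alarm uncertainty takes it toward 0.6. The error variance is therefore roughly 0.30 to 0.36, against your total observed variance of 0.49. For noise to be harmless, it would need to be a small fraction of that total, but here it is probably most of it. Reliability would be only about 0.3 to 0.4, and conceivably near zero.

A true correlation of 0.5 would then appear as roughly 0.3, or less after allowing for error in measures such as mismatch negativity. With thirty listeners, an observed zero has a 95% interval of about ±0.36, so even that substantial relationship remains compatible with your result. All four correlations share the same noisy score, so they aren't four independent confirmations.

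The group mean fares better because the noise averages down. Its standard error is about 0.13, giving a 95% interval of roughly 0.04 to 0.56.

You could conclude that there is modest evidence of an average benefit from predictability, but the correlations would be largely uninformative. They wouldn't show independence from age, hearing, comprehension or mismatch negativity, and the spread wouldn't establish that some people benefit while others don't. Check split-half reliability, or simulate everyone having the same true benefit and see how often a standard deviation of 0.7 appears. To study individual differences, you would need on the order of 100 targets per condition across several sessions, and roughly 85 listeners to detect an observed correlation of 0.3.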